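Until enough time has passed, a slow response looks exactly like none. Frog eggs injected with RNA for the ion channel polycystin-2 give no detectable current after the customary few days. Current appears at about a week, possibly because the protein reaches the surface slowly. A schedule suited to quicker proteins makes a working channel seem silent.

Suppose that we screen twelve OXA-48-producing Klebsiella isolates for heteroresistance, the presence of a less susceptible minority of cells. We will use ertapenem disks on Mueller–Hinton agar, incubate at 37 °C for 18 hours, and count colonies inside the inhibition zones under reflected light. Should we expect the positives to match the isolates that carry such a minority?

Here too, unusual cases inherit the timetable of ordinary ones, so any that lag will count as absent. Eighteen hours suits the uninhibited lawn, as a few days suits most channels. Cells struggling inside the zone may need longer, leaving too few positives.

With meropenem, colonies of OXA-48-like producers can be invisible at 20 hours and evident by 40. The same delay can occur with ertapenem, though how often is unknown, so test for it. Photograph the plates at 18 hours, mark clear zones as undetermined, and reread the same plates at 40 hours. Keep a susceptible strain and an ertapenem–avibactam disk alongside throughout. Both zones should stay clear, which would argue against drug decay alone explaining late colonies.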